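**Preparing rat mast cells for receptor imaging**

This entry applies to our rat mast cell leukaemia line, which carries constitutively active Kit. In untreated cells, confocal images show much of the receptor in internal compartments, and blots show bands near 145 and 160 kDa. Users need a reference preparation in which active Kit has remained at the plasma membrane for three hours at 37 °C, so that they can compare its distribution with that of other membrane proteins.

1. Add 50 µM Pitstop 2 and 1 µg/mL filipin at the same moment, and keep both present for three hours. Pitstop 2 alone depletes mature Kit, apparently by sending it down a filipin-sensitive route to destruction. Use fresh filipin shielded from light, because it is unstable.
2. Run vehicle and both single drugs in parallel. Laboratories report mixed outcomes, and rescue has been seen only in a mouse line, so you must test it in rat cells.
3. Fix half of each sample in 4% paraformaldehyde for 20 minutes, permeabilise, and stain for Kit. This shows where the receptor is, which a transferrin uptake assay cannot do.
4. Blot the remainder, and divide the 160 kDa Kit signal by PI3K p85. This shows how much mature receptor survives relative to vehicle.
5. Accept the preparation only if Kit outlines the cells and the mature band is preserved, because a stained rim can conceal substantial loss.
6. If rescue fails, titrate filipin while watching membrane integrity. Consider the serum too, since it may sequester the drugs.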